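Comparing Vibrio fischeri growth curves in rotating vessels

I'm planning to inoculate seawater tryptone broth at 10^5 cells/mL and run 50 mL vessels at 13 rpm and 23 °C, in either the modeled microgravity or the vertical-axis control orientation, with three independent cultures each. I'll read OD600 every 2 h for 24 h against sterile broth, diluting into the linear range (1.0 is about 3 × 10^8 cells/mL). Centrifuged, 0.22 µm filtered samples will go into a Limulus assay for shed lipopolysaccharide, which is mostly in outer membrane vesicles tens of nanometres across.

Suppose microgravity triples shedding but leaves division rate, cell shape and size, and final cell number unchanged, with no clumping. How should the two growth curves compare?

Optical density was established as a growth measure on suspensions of well-dispersed bacteria. It relies on cells doing nearly all the scattering, on each cell scattering about the same amount across conditions, and on the medium contributing a steady background. Your assumptions about size, shape and clumping cover the cells, and dilution handles nonlinearity. That leaves the question of whether the extra vesicles add turbidity that a sterile broth blank cannot subtract.

They do scatter, but very weakly. For particles much smaller than the wavelength, scattering rises with the square of particle volume. A 50 nm vesicle has roughly one ten-thousandth of a cell's volume and, even allowing for that rule breaking down at bacterial sizes, scatters roughly a millionth as much light or less. You would need something like ten thousand vesicles per cell to shift OD600 by even one percent, which is about as much vesicle volume as cell volume. Ordinary shedding amounts to a small fraction of biomass, so tripling it falls well short. Lipopolysaccharide also has no appreciable absorbance at 600 nm. Making more vesicles could cost the cells some growth, but you have stipulated that division rate and yield are unchanged.

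The two growth curves should therefore overlap within experimental scatter, with the same exponential slope and plateau. The difference should appear in the Limulus assay, at roughly threefold more shed lipopolysaccharide in the microgravity filtrates, provided they are diluted into the assay's working range.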